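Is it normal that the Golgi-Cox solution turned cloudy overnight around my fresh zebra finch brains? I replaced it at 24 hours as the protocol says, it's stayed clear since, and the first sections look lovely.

Yes, that's normal. Fresh tissue releases blood and soluble proteins that precipitate with the mercury and chromium salts, so the first bath often goes cloudy. That is why the protocol has you change it at 24 hours, and a clear second bath with lovely sections means it's working as it should.

Carry on as you are, keeping any remaining brains in the dark and giving them the same impregnation time so they stay comparable. The cloudy solution goes in the mercury waste as usual.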